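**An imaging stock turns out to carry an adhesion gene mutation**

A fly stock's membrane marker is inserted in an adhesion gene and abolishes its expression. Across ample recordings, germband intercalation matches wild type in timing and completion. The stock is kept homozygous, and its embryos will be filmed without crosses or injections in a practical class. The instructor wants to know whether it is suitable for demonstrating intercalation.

**Assessment:** A normal-looking uniform mutant can mislead when you are asking whether an adhesion protein has any role, since loss from selected cells may unbalance competing junctions. That question calls for mosaics scored by position. Here, every cell in every classroom embryo will lack the protein, so mutant and wild-type neighbors never meet. The existing recordings test exactly the condition that will be used.

**Action:** Accept the comparison and use the stock without making clones. Note the insertion in the stock record, and state that homozygous embryos intercalate normally.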